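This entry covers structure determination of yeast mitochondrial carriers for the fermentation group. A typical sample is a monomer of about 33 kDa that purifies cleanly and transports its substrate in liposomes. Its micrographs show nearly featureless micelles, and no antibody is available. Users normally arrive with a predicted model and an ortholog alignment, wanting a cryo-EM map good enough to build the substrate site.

Try borrowing a relative's nanobody epitope before fusing BRIL, whose junctions can bend even when predicted to be helical.

1. Take the nanobody structure in which uncoupling protein 1 is bound between helices 4 and 5. A single-loop epitope is portable.
2. Confirm that your equivalent loop is similar in length, poorly conserved and tolerant of mutation. If it matters for function, fall back on BRIL.
3. Superpose the proteins and swap the whole segment, roughly 20 residues, crossing where the backbones agree. Keep helical register and omit linkers, because rigidity determines resolution.
4. Copy neighboring donor residues that support the loop or touch the nanobody, so that its environment is retained.
5. Give the nanobody the NabFab-contacting framework residues of TC-Nb4, sparing antigen contacts. This lets the universal Fab add mass.
6. Add NabFab and the elbow-stiffening anti-Fab nanobody, and verify that all four components coelute.
7. Compare expression and transport with wild type, and inspect the carrier's helices in pilot maps, because transfer across the family is unproven.

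Never interpret the borrowed loop as native.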